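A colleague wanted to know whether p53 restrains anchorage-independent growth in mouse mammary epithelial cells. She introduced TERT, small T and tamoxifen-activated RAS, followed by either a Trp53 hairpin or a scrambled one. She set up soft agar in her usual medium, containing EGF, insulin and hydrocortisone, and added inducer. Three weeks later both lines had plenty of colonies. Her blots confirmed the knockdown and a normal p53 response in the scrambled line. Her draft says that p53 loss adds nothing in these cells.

That conclusion is premature, because the controls grew too well to leave room for an increase. In similarly engineered human mammary cells, uninterrupted EGF, insulin and hydrocortisone can support colonies despite working p53, perhaps by removing the stress that would engage it. A short initial gap in supplementation suppresses the controls while letting knockdown cells grow out. She should repeat the assay as follows.

1. Grow both lines in complete medium without inducer, and wash them in medium lacking the supplements.
2. On day 0, seed in 0.35% agar on a 0.6% base. Make both layers and the liquid overlay with inducer but without any of the three supplements. A base poured with complete medium would feed the cells from below.
3. Leave the supplements out through days 1 and 2. This is the essential change, whereas the agar percentages and feeding intervals are conventional.
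4. On day 3, add inducer and all three supplements at normal strength. Cells will see roughly feed concentration × feed volume ÷ total well volume, so keep volumes equal.
5. Refeed with complete medium and fresh inducer every two to three days, and count at around three weeks.
6. Alongside, run both lines with continuous supplements, and include uninduced wells. Use adherent cultures to confirm RAS induction without supplements and compare survival after withdrawal.

She is looking for few scrambled colonies and many knockdown colonies. If controls stay high, she should check for serum or pituitary extract and try a longer gap. If neither line grows, she should check viability and shorten it.

The approach comes from one human cell system, so this pilot must establish whether it transfers to mouse cells. Three days is only a working duration, and the responsible supplement is unknown. Any difference should be described as p53-dependent colony formation after transient supplement deprivation, since it may partly reflect stress tolerance.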